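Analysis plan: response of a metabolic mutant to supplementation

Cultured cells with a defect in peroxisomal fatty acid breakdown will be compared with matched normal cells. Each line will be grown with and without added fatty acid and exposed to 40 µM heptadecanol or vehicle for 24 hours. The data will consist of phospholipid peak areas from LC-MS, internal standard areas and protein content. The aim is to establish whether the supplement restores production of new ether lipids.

Rescue will be decided from ether PE, and the head groups will not be pooled. Palmitate can almost normalize ether PE labeling in deficient cells without changing their ether PC, while markedly reducing ether PC labeling in normal cells. A PC readout would overlook that recovery. A sum would shrink its fold change and also narrow the gap by lowering the control.

We will first verify that PE(O-39:7) and the secondary marker PC(O-37:4) are plentiful and rise with labeling time. Each area will be divided by that of its standard, PE(14:0/14:0) or PC(14:0/14:0), multiplied by the standard amount, and divided by mg protein. Synthesis, in arbitrary units, will be the heptadecanol value minus the matched vehicle value.

The main contrast will be PE synthesis in supplemented versus unsupplemented mutant cells. Normal cells under both conditions will show how complete any recovery is. Other labeled ether PE species should agree.

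Because the divergence is known only from HeLa cells at one palmitate dose and duration, we will plot both classes to see whether it holds here.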